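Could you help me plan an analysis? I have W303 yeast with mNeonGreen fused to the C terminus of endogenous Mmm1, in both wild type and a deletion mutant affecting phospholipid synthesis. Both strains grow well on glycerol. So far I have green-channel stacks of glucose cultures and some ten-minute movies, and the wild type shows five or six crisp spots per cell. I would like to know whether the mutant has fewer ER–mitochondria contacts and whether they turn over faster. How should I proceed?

Change the labelling before you invest in analysis. In about a quarter of cells, C-terminally tagged Mmm1 forms foci that lie away from mitochondria and contain no detectable ERMES partners. Mmm1 is anchored in the ER, so it can cluster without a mitochondrion. Good growth and a normal average will not reveal this, and brightness and persistence are not validated filters.

1. Tag endogenous Mdm12 or Mdm34 at the C terminus in both backgrounds.
2. Add a red mitochondrial matrix marker and image whole cells in both channels at 0.2–0.3 µm steps.
3. Score association slice by slice. Accept spots beside the matrix signal, since ERMES sits on the surface. Spots containing two subunits can set your distance cutoff.
4. If you keep Mmm1, count only mitochondria-associated spots, preferably confirmed by a second subunit. Report the fractions of foci excluded and cells affected for each genotype. Label your existing data "Mmm1 foci."
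5. In new movies, confirm association throughout each track. Expect movement with mitochondria at roughly 0.4 µm per minute. A new focus must last one minute. Fusion or fission requires one minute in each state and confirmation within one plane. Foci can outlast a ten-minute movie, so such tracks give only minimum lifetimes.
6. Expect five or six foci per wild-type cell in glucose, or about nine in ethanol–glycerol. If the mutant has fewer, examine mitochondrial shape, focus intensity and protein abundance before claiming tether loss. The same amount of protein can occupy fewer, brighter spots.

These expectations rest on limited evidence in W303, so use step 4 to establish your own stray frequency. Even a verified focus does not prove membrane bridging or lipid transfer, and you will not see contacts made by other tethers.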